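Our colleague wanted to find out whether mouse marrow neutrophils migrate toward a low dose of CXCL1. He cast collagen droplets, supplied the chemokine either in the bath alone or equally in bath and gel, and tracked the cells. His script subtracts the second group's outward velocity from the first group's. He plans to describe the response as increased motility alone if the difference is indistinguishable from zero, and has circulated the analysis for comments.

That conclusion would not follow, because both groups could be following a gradient. Equal dosing can leave less free chemokine in the gel if collagen adsorbs it. A small control drift that takes a tenth off a strong response can take half off a weak one, which matters at his low dose. If his control drifts outward, his difference is conservative, and a null result cannot exclude chemotaxis.

He should repeat the assay with untreated and gel-only droplets alongside the existing conditions for each mouse, keeping the frame interval and analysis window identical. The directional estimate should be bath-only outward velocity minus untreated outward velocity, with a confidence interval across mice. The untreated value should lie near zero, and the gel-only value should be negative, showing that direction follows CXCL1. Equally dosed droplets supply the motility estimate through their speed minus untreated speed.

He should also present their drift separately. Support for this effect comes from one droplet system, and consumption by cells or edge effects could also contribute.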